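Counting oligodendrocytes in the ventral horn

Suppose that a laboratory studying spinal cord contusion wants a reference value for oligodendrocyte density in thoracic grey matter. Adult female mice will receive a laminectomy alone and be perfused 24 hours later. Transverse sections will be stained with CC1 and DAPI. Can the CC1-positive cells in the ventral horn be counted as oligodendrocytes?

They can. CC1 staining becomes misleading one day after a mouse cord is contused, when grey matter neurons near the lesion also give a signal and cell identity needs independent confirmation. These mice, however, receive only a laminectomy, which is the sham operation. Their cords are never struck, and the neuronal signal appears only after injury. CC1 is therefore a suitable marker for their grey matter. Stain with the routine controls, outline the ventral horn, count the CC1-positive cell bodies that contain a nucleus, and report the result as oligodendrocyte density.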